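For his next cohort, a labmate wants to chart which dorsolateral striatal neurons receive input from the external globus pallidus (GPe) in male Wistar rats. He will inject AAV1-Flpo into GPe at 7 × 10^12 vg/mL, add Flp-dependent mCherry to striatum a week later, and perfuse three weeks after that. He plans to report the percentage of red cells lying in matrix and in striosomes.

The injections are worth keeping. Although AAV1 can travel backward and both compartments project heavily to GPe, this preparation labels matrix neurons almost exclusively. That resembles GPe boutons, which are roughly fivefold denser there. Forward passage across synapses is the leading explanation.

His percentages need replacing, however, because even uniform labeling would put most cells in the much larger matrix. He should outline striosomes with mu-opioid receptor staining and count equal areas inside and beside them.

Above all, he needs a pilot with his own lot and titer, as laboratories do not all get the same result. He should compare the red cells with anterogradely labeled GPe boutons and with 5% FluoroGold, placed at the same coordinates in separate rats at least four days before perfusion. Controls should omit Flpo and include a constitutive green reporter in the mCherry vector's capsid.

Even a clean pilot leaves selective retrograde uptake open. If labeling follows boutons rather than FluoroGold, without leak or regional bias, he should report putative recipients. Failing that, he should trace the input differently.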